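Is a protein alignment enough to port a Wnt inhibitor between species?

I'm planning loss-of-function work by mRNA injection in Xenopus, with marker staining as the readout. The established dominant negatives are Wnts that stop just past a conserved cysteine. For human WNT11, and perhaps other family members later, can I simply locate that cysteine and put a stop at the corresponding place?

**Best answer:** Alignment gives you a candidate, which can be weak enough to produce a misleading negative. For human WNT11 mRNA in Xenopus, stop at 271, which inhibits more strongly than the aligned 283. Frog Wnt11b goes the other way in those embryos, so keep its 282-residue form.

The traditional cut works for Wnt8 too, but there is no settled best endpoint across the family. For each new adaptation, clone the aligned version and one 12 residues shorter, both with native endings. Inject equal doses next to full-length protein, a delivery control and any proven inhibitor.

Your marker must distinguish blockade from overactivity. For Wnt11, score pitx2c at stages 30–32 as left, right, bilateral or absent. Blockade's commonest defect is absence, and overactivity mainly gives bilateral staining.

Stay with the aligned version if it clearly inhibits and is no worse. If the shorter wins, switch and attempt rescue with titrated full-length protein. If both disappoint, check a western blot and try more mRNA, different endpoints or a knockdown.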